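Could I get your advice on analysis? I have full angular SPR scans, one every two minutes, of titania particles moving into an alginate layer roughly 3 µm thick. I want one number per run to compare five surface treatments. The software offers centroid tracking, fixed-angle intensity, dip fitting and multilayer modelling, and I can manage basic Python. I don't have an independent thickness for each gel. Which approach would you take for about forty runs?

I'd use dip fitting and report the resonance angle shift at one fixed time after dosing. At 3 µm, the gel is much thicker than the sensing depth, so you don't need its thickness to measure titania arriving at the base.

In Python, fit a parabola to a narrow window around each minimum, subtract the pre-dose baseline and average five scans around your chosen time, before the fastest treatment plateaus. Plot a few fits to check that you are following the plasmon dip, since such gels can support waveguide modes near the critical angle.

Save each fit's minimum reflectivity too, without rescaling scans. If gel swelling pulls the angle down, a rising minimum from titania scattering may track arrival better, but check against a particle-free gel.

Centroid tracking is a reasonable cross-check, but fixed-angle intensity confuses shifts with scattering, and multilayer modelling would be poorly constrained. Thickness still affects transit time, so spread treatments across gel batches and show every replicate.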